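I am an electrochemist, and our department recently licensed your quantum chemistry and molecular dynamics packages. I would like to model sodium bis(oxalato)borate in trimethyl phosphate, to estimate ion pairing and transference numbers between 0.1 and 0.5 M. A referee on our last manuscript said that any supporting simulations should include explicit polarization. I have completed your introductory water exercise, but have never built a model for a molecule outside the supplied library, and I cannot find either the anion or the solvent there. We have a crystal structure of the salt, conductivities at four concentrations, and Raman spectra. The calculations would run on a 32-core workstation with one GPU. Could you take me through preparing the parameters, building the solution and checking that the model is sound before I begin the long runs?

I would build a Drude model following CL&Pol, first confirming that your MD version supports Drude thermostats and Thole and Tang-Toennies damping. LAMMPS and OpenMM are alternatives. Look for published parameters for both molecules to use as starting points.

Optimize the anion from your crystal structure, and several solvent conformers, at a level such as ωB97X-D/aug-cc-pVTZ. Fit RESP charges and calculate polarizabilities. Take bonded and Lennard-Jones terms from OPLS-AA where possible, fitting missing boron terms and phosphate torsions to your calculations. Add Drudes to the heavy atoms, then scale the Lennard-Jones well depths once to avoid counting induction twice. Use published sodium parameters with damping, and check sodium-solvent and sodium-anion binding curves against quantum results, because their balance controls pairing.

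Test the neat solvent first, aiming for density within 2% and viscosity and permittivity within about 20%. Then use Packmol to combine 1,000 solvent molecules with about 12 ion pairs for 0.1 M or 60 for 0.5 M. Minimize and equilibrate for 5 to 10 ns at 1 bar and your experimental temperature, using a 1 fs step, Drudes at 1 K, a 12 Å cutoff and particle mesh Ewald.

Next, run 20 ns pilots at 0.5 M from both paired and separated ions, extending them until their populations agree. Define contact pairs by the first sodium-oxygen minimum in the radial distribution function, and compare with your Raman bands. Excess pairing with low conductivity usually calls for refitting the repulsion between sodium and anion oxygen. Reserve two concentrations as independent tests.

For production, start with three constant-volume runs of 100 ns per concentration, allowing weeks or more on one GPU. Calculate conductivity and transference from Onsager coefficients, since self-diffusion ratios ignore ion correlations, and state your reference frame. If that proves too costly, run the polarizable model at the two extremes and use scaled charges for the full series.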